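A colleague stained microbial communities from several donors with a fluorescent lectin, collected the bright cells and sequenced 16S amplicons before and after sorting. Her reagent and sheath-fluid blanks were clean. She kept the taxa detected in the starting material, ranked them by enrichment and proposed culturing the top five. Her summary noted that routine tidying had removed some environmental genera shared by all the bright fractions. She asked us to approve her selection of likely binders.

Removing taxa unseen in the starting material is standard, but it also removes binders that only became detectable once the sorter concentrated them. Her ranking can stand, while her culture plan should grow. She should retrieve the genera shared by the bright fractions, leave them unscored, and stain pure cultures of the matching species with and without a competing sugar. An environmental name casts doubt on origin, yet an intact contaminant can still bind specifically. Evidence on how often such candidates succeed is thin, so her own assays must decide.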